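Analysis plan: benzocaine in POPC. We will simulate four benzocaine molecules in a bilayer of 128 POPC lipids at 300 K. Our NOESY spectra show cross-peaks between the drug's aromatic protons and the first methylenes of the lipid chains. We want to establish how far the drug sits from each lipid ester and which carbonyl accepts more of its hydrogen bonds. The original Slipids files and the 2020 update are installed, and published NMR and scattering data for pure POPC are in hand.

The original parameters will be our default. The update improves headgroup and glycerol order, but it makes the sn-1 order error several times larger and brings both esters to one depth, displacing our reference groups. Area per lipid will not reveal this.

We will first run drug-free bilayers with both versions, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs.

1. We will measure mean ester distances from the bilayer center and require |z(sn-2)| − |z(sn-1)| to be positive beyond its block-averaged uncertainty.
2. We will calculate S = ⟨3cos²θ − 1⟩/2 per hydrogen, with θ between the C–H bond and bilayer normal. Absolute deviations from NMR will be averaged separately for headgroup with glycerol, sn-1 and sn-2.
3. We will flag differences above 0.02 between paired hydrogens at sn-1 C2 or C3.
4. We will compare thicknesses with experiment at 300 K.

The first three checks will decide. Because the expected ester offset rests on structural reasoning, we will repeat the hydrogen-bond analysis with both versions. Glycerol contacts from the original will be reported as uncertain.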